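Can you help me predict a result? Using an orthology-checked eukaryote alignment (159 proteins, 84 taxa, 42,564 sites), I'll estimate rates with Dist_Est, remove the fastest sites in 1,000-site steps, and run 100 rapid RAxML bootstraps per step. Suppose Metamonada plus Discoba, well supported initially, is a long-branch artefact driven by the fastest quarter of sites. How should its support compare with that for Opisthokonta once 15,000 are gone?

Bootstrap support measures how consistently resampled sites favour a split, whether that preference comes from ancestry or from systematic error. The fastest quarter here is about 10,640 sites, so removing 15,000 should eliminate essentially all of the misleading set, with a margin for imperfect rate ranking.

Support could also fall simply because too little information remains. For that to erase the contrast, however, the remaining 27,564 sites would have to be nearly uninformative about deep splits. Some will be constant, but many thousands should vary slowly, and these retain ancient substitutions with less saturation. Opisthokonta has a substantial stem branch and is routinely recovered from much smaller alignments, so this loss is unlikely to trouble it. If Metamonada plus Discoba were instead supported by ample slow-site signal, both groups would stay high, whereas general exhaustion would pull both down.

Under the stated supposition, Opisthokonta should remain at or near 100%, while Metamonada plus Discoba should fall far below it, plausibly under 50% as a rough estimate. Most of the decline should occur by about 10,000 to 11,000 sites removed, with some fluctuation between steps. Rising support for an alternative placement of Metamonada would strengthen the artefact interpretation, since a short but real branch can also lose support before Opisthokonta does.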